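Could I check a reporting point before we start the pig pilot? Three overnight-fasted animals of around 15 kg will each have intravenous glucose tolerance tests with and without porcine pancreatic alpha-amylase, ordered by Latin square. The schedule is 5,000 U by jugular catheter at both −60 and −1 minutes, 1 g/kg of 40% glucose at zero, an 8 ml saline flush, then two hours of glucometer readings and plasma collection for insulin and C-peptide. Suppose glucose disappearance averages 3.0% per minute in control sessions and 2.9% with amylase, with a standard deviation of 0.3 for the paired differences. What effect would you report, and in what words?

Each pig is its own control, so I'd work from the three paired differences. Their mean is −0.1 percentage points per minute, and the standard error is 0.3 divided by the square root of three, or about 0.17. That gives a t of about −0.58 on two degrees of freedom and a p of about 0.6. The 95% multiplier with so few animals is 4.30, so the interval runs from about −0.85 to +0.65.

With a result that flat, I'd ask whether the enzyme could have been diluted or cleared before it had a chance to act. A 15 kg pig has roughly 0.7 litres of plasma, so each dose initially adds something like 7 U per ml, and the glucose and flush add only about 45 ml of fluid. Clearance would have to remove most of the enzyme within minutes, whereas circulating amylase generally falls over an hour or more. Your second dose goes in one minute before the glucose, and the disappearance rate comes mainly from the first 30 to 60 minutes, so the schedule covers the period that counts.

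That leaves the wording. The estimated change is only about 3% of the control rate, while the interval spans roughly 28% slower to 22% faster. You can say that you detected no effect, though you can't claim equivalence. Insulin and C-peptide would get their own paired estimates.

I would write: "In this pilot of three pigs, intravenous pancreatic alpha-amylase produced no detectable change in glucose disappearance (2.9% per minute versus 3.0% in control sessions; mean paired difference −0.1 percentage points per minute, 95% CI −0.85 to +0.65; p = 0.62)."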